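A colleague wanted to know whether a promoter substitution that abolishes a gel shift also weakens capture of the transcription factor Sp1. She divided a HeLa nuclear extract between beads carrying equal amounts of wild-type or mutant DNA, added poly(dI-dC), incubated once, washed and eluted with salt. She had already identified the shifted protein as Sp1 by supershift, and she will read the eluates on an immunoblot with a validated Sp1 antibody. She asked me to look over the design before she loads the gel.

Her single parallel pull-down is the right design, and she should run the blot.

That design causes trouble when an unknown factor has to be picked out of a mass spectrometry list. Sticky proteins supply a crowd of candidates, and a little of the real factor on the mutant beads can get it struck off. In that case it pays to pass each supernatant onto fresh beads of the opposite type, which preclears both samples and depletes the control of the factor.

Here the protein is already identified, and the antibody reports on it alone. Other proteins on the beads cannot become rival candidates. Any Sp1 on the mutant DNA is part of the answer, since she wants to compare how well the two sequences capture it from identical input. Depleting one input beforehand would spoil that comparison.

She should load equal proportions of both eluates beside an input sample, keep the signal within the linear range, and divide the mutant signal by the wild-type signal. Independent extracts will show whether that ratio is reproducible.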